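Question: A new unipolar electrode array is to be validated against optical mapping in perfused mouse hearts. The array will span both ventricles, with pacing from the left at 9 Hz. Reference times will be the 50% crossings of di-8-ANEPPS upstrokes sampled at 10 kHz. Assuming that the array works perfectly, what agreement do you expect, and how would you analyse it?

Model answer: The reference assigns a signal to one structure solely from its position in an image. Where different things share a measured position, their contributions merge. In membrane simulations, for instance, bound and fully hydrated calcium ions can occupy the same depth, so a depth profile cannot tell them apart.

Here the thin right ventricular wall overlies the septum. Probably for this reason, its upstrokes often rise fast and then slowly, placing the 50% crossing about 2 ms late. I expect close agreement where upstrokes are uniform, but the array will seem early at two-phase sites and could be wrongly rejected.

I would classify minimally filtered upstrokes, then retime all of them at the derivative peak, ensuring that it marks the initial fast phase. I would summarise optical minus electrode times by region and shape, since a whole-heart average dilutes the bias. Uniform sites should give differences near zero. At two-phase sites, roughly 1 ms may remain after retiming, and should not be blamed on the array.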